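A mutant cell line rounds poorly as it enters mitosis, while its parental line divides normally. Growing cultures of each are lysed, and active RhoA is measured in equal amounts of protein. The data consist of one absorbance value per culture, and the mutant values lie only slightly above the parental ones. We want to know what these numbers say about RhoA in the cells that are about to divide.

The usual approach takes the ratio of the two readings as the change per cell, but this assumes that every cell changes alike. A lysate actually pools all cell cycle phases.

Let normal activity be a. Suppose a fraction f of mutant cells has activity ka, while the rest remain at a. The mutant mean is (1 − f)a + fka, so the measured ratio is R = 1 + f(k − 1). If activity doubles only in G2, and a tenth of cells are there, R is 1.1, which is easily lost in noise. Raising f to 0.8 makes R equal 1.8.

The remedy is therefore to raise f. Enrich both lines in G2 with about 9 µM RO-3306 for 16–20 hours, and verify comparable enrichment by DNA content. Lyse at the end of the block, since the lines may enter mitosis at different speeds after release. Include asynchronous and double thymidine G1/S cultures, and compare genotypes within each condition across at least three independent experiments. A ratio that rises only in G2 indicates a premitotic excess.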